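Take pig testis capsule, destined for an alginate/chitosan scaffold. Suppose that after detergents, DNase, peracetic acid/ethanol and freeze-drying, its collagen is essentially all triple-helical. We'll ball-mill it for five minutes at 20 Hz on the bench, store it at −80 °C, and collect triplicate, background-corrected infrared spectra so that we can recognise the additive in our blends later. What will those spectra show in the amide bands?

We are milling without cooling, so impact and friction will warm the collagen. However, our material is freeze-dried, and dry collagen generally needs temperatures well above 100 °C to unfold. Five minutes at 20 Hz should warm the jar by a few tens of degrees at most, as a rough estimate, and is too brief for extensive mechanical unfolding. We therefore expect a typical collagen spectrum, with amide A near 3300 cm⁻¹, amide B near 3080, amide I at 1630–1660, amide II near 1550 and amide III near 1240. These bands should closely match those of the unmilled matrix and give us our reference fingerprint for the blends.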